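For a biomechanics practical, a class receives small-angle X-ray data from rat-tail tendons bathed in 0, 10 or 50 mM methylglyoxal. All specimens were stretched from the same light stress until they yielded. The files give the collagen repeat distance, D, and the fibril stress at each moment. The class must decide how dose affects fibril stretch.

Heavy glycation with methylglyoxal can shrink the starting repeat, D₀, by 1–2 nm, approaching a native fibril's full extension to yield.

**Why might percentage strain mislead?** Because (D − D₀)/D₀ increases both when fibrils start shorter and when they finish longer.

**What comes first?** Compare D₀ across doses, weighing any shift against control extension to yield.

**What follows if it differs?** Compare absolute D at yield, and calculate stiffness in MPa/nm from the steepest part of the smoothed curve of fibril stress against D. Present strain only as supporting information.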